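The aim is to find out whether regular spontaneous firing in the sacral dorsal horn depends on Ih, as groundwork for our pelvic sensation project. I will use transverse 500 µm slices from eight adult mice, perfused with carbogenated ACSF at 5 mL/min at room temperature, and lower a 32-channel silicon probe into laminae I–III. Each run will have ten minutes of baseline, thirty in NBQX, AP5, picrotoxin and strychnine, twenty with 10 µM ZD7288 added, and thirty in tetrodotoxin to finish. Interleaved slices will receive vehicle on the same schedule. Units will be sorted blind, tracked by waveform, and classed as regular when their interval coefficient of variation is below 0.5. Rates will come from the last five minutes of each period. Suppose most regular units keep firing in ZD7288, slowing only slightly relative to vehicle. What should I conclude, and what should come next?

Continued firing would argue against a need for Ih only if Ih was actually blocked in the cells I recorded, and nothing in this run shows that. ZD7288 acts slowly, reaching its site from inside the cell. I am measuring just fifteen to twenty minutes after adding a modest concentration, at room temperature, in a 500 µm slice where some units may lie far from either surface. Even firing that depends strongly on Ih might have slowed only slightly by then. I can't say how incomplete the block would be, but it is a credible explanation.

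Silencing by tetrodotoxin would not settle this. It would confirm that the units are real spikes and that the perfusion works, but it is a much more potent drug, acts from outside the cell and gets thirty minutes. Nor would slight slowing prove adequate block, since partial block predicts the same thing.

The other explanations worry me less. Interleaved vehicle slices account for rundown, the antagonists make fast synaptic drive unlikely, and blind sorting with waveform tracking limits the risk of swapping units. Simply raising the concentration would add ambiguity, because ZD7288 can also inhibit sodium and calcium channels.

For now I would conclude only that most regular firing survives twenty minutes of 10 µM ZD7288 under these conditions, leaving dependence on Ih unresolved. Next I will patch a few regular cells in identically prepared slices, as deep as I can reach, and follow Ih with brief, infrequent hyperpolarising steps during up to an hour of drug or vehicle. If the drug abolishes the current by fifteen minutes, I can conclude that units at those depths largely do not need Ih to fire at room temperature. If block takes longer, I will repeat the probe recordings with drug and vehicle periods extended beyond that measured time.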